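Dear student,

Anyone mapping a gene's control DNA would expect a large deletion to hurt at least as much as a tiny change within it. Yet a few substituted bases can switch off a reporter gene that stays on when their whole region goes, possibly because a misassembled protein complex jams the remainder.

Similarly, some proteins need phosphate tags to leave a complex. Eliminate a few tagging sites and the protein can stick; eliminate all and it can behave normally, probably because binding weakens too. In both cases, the more thorough change relieves trouble caused by the lesser one.

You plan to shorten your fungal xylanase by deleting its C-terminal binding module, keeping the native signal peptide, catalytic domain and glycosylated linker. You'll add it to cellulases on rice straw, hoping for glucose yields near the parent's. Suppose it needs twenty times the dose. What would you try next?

Yours is also a halfway change, with the linker standing where the spoiled region or half-mutated cluster stood. That linker can make the enzyme worse on straw than its naked catalytic domain, so twentyfold might overstate your need for the module. Other groups get mixed results, so find out directly.

Remove the linker as well. Here thoroughness has a limit: keep a few residues past the last catalytic helix, or you may lose stability. Measure melting temperatures, then compare all three enzymes well below the lowest, by the molar dose giving equal glucose. If the shortest beats the linker-bearing form, use it to judge whether you can spare the module.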